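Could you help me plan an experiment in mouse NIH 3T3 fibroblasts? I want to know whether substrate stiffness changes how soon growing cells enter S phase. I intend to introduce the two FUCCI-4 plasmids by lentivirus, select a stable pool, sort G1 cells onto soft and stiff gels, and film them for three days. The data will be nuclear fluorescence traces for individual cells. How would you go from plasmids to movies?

Your traces will arise because the Cdt1, SLBP and Geminin reporters accumulate and are destroyed at different points in the cycle. Together they distinguish G1, S, G2 and M in U2OS and MCF7 without the fourth marker, H1-Maroon1. That histone fusion may slow proliferation in stably transduced U2OS, so packaging the plasmids as supplied could distort your timing. Removing it costs little, and I would do so for your fibroblasts too.

1. Digest the mTurquoise2-SLBP plasmid with EcoRI to drop out H1-Maroon1. Gel-purify the backbone, religate it and sequence across the join.

2. Put SV40-driven resistance cassettes into the MluI sites, with neomycin in one vector and hygromycin in the other. Then package and transduce.

3. Select for four to seven days. Start from 200 µg/mL G418 and 150 µg/mL hygromycin, and adjust both to your 3T3 kill curves.

4. Grow the pool next to parental fibroblasts and count both for three to four days. Continue if they keep pace. If the pool is slower, go back over viral dose, selection and the three remaining reporters.

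5. Wait at least 48 hours after splitting, then collect cells with low Geminin, low Cdt1 and moderate SLBP. Leave out those brightest for both Cdt1 and SLBP, however good they look. In U2OS and MCF7 such cells carry markers of quiescence or senescence, and in U2OS they cycle much later than G1 cells. Exclude them here as well, since you could otherwise blame a gel for a delay that the cells brought with them.

6. Divide that one sorted population between the soft and stiff gels, and record the three channels.

7. Merge the channels to segment nuclei. This loses nuclei during cytokinesis, so review each track where it crosses a division. Then compare the time from plating to S entry between the two gels.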